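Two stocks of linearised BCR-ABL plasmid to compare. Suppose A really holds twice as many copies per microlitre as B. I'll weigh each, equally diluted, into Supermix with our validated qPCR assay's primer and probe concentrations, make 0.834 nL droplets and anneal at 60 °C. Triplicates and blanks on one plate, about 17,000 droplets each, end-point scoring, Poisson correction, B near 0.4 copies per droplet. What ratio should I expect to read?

What the reader actually detects is cleaved probe in each droplet, and all I use is whether that signal crosses a threshold. With B at 0.4 copies per droplet, about 33% should be positive, and A at 0.8 should give about 55%. The raw ratio is only 1.67, but the Poisson correction restores the factor of two. If the stocks were really identical, I'd see 33% in both, a difference of some 3,700 positive droplets per well from what I expect.

Could the qPCR conditions hide occupied droplets? Primer and probe concentrations for qPCR are often lower than those recommended for droplets, which can dim the positive cluster. But dimmer droplets still count if they clear the negatives, and a validated assay at 60 °C should take a single linearised template to a clear endpoint. Even if the same small fraction of molecules failed to amplify in both stocks, it would cancel. To distort the ratio, separation would have to be so poor that droplets with one copy were missed while those with two were counted. That is unlikely here and would show on the amplitude plot.

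Could something else give the signal? Contaminating plasmid or amplicon would add to both and pull the ratio towards one. To bring it down to 1.9, though, I'd need about 0.044 extra copies per droplet, which means over 700 positives in a blank. A few stray droplets wouldn't matter. With no target at all, I'd expect essentially one negative cluster, since primer dimers don't normally cleave the probe.

I expect to read A over B as about 2.0. Counting error on the ratio is roughly 1% with triplicates, and any common error in droplet volume cancels. Allowing for handling, and using the weighed dilution factors, I'd expect roughly 1.9 to 2.1.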